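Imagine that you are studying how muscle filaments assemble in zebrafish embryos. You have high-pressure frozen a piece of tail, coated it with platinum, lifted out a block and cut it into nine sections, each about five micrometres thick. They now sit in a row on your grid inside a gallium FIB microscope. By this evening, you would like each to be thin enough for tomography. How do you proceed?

Each of those sections was made by a cut through the block's interior, so its top is naked tissue, whatever you deposited earlier. Its leading face is rough from milling. Coat that face as it stands and the platinum will have gaps, which give you the thickness streaks we call curtains.

You might suggest polishing gently and then coating. But where does the polishing beam enter? It goes through the naked top. We think the bumps there become grooves in the face, which the coating inherits. Turning down the current will not rescue you. You have to protect the top first.

So make sure every section is firmly attached, set the grid perpendicular to the gas injector, and put about twenty seconds of organometallic platinum on the tops. That is the step to remember.

Now turn the grid perpendicular to the ion beam. Polish each face through the cap using a cleaning cross-section at 30 kV and 1 nA, with a depth setting near 4 µm. If you see grooves afterwards, suspect the cap before the current. When the faces are smooth, return to about ten degrees and coat them for about a minute.

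Then you can thin. Use 1 nA down to 2 µm, 0.5 nA to 1.4 µm, 0.3 nA to 800 nm, and 0.1 nA to 500 nm. Finish at 50 pA to 150–200 nm, overtilting by 0.4–0.8 degrees to even out the back.

I should warn you that this rests on qualitative work in roots, that other groups have had mixed results, and that it cannot repair poor freezing. Try it on a practice section, adjusting the times until the cap outlasts polishing and some front coating outlasts thinning. In the cryo-TEM, you want to see a solid platinum band with hardly any streaks behind it.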